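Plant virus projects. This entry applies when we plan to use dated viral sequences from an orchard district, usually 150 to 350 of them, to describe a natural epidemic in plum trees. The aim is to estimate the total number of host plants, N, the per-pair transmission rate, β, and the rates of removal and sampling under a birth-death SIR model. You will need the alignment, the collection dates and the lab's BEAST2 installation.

1. Do not accept N and β on convergence alone. On idealized simulated epidemics, default-prior BEAST2 v2.1.3 converges with N about fivefold too big and β typically tenfold too small. Why? Early growth depends on βN, and that trade-off likely contributes. The priors may too, but neither is a proven cause. The steps below apply either way.

2. Fit several simulated, orchard-like dated alignments with our version and priors, and compare the estimates with the known N and β, because results differ across labs.

3. Use approximate Bayesian computation with a tree-shape kernel, since it recovers both much better in simulation. Supply a rooted, time-scaled maximum-likelihood phylogeny and bounded uniform priors.

4. Simulate ten phylogenies per step, randomly pruned to our tip count. To make shapes comparable, ladderize every phylogeny and divide its branch lengths by their mean.

5. Average the normalized subset-tree kernel scores against ours (decay 0.35, branch-length tolerance 2). Over about 10,000 steps, taper the acceptance tolerance from 0.02 to 0.01 to demand closer matches.

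6. Record these N and β estimates with intervals. For removal and sampling, where BEAST2 does better, enter its values.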